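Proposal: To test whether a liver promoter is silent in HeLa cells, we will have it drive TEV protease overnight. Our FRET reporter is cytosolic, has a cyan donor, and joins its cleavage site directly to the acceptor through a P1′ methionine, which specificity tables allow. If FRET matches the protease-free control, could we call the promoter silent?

Review: The reporter's sensitivity is inferred from a different kind of substrate. Rules carried to new material predict that it will behave like the old. Vessel-tracing software trained on chick membranes and eyes can likewise draw one wide skin vessel as a mesh, possibly because the width is unfamiliar.

Your tables describe test-tube digests, so they will overpredict cleavage here, and a working promoter could look silent.

In cells, a site against a folded domain can stay mostly uncut overnight, probably through poor access, and methionine just after the cut can nearly abolish what remains. Restore glycine and insert about ten residues of charged spacer before the acceptor. Interpret a negative only once a modest dose of constitutively expressed protease brings FRET near zero.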